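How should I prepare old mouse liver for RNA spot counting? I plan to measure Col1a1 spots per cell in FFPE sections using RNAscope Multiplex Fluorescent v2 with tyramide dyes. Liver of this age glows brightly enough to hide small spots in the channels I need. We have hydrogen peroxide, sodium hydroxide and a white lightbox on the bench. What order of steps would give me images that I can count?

Best answer: Photobleach midway through the assay, between AMP3 and the first HRP reagent. Pretreatment looks like the natural place, but bleaching before the probes hybridize worsens staining. The evidence for that is anecdotal, and the reason is unknown. Waiting until the end won't do either, because the bleach can destroy your dyes.

After AMP3, rinse briefly in PBS. Lay the slides flat in a clear dish of PBS containing 4.5% hydrogen peroxide and 24 mM sodium hydroxide, and leave it on the lightbox for 30 minutes. Rinse thoroughly with sterile deionized water and wash buffer, then start HRP detection.

Is this certain to work in your liver? No. It gives countable spots in automated runs on human kidney tumor sections, but that doesn't establish it for mice or for liver.

So stain adjacent sections with mouse Polr2a and dapB, with and without the bleach, and image and analyze them identically. Go ahead if background falls, dapB stays clean and the Polr2a count minus the dapB count holds up.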